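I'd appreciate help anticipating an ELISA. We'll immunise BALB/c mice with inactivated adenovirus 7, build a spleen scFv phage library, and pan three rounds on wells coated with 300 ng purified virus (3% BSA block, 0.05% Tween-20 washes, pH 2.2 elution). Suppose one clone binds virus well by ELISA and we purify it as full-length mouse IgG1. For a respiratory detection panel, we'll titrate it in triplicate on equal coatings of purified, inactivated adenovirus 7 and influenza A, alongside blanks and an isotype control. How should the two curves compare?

Panning an immune library mainly recovers antibodies raised against the immunogen, here probably capsid proteins such as hexon, penton base or fibre. Influenza A has no related antigens. Coated wells can also retain sticky phage, but these would have to outcompete abundant specific binders through three rounds with BSA and Tween, then stay sticky as purified IgG1. That is unlikely here.

Expect the adenovirus 7 signal to rise with antibody concentration to a plateau, giving a sigmoid on a log axis. The influenza A curve should stay essentially flat, near the blanks and isotype control, with at most a slight background rise at the highest concentrations.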